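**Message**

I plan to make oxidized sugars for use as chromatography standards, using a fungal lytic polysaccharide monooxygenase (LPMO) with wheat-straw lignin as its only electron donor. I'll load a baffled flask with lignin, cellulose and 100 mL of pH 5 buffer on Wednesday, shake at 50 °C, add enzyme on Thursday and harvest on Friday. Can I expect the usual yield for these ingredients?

**Reply**

Your ingredients spend a day together before their work begins. Mixtures can drift during such pauses, so what you use may differ from what you prepared. Even at −80 °C, the plasma protein apolipoprotein F slips off its carrier particles over months, although nothing leaves the vial.

Your flask also keeps all its contents, but that doesn't ensure that they stay in a useful form. A day's warm incubation of lignin with cellulose can reduce the oxidized sugar made afterwards. The reason is unresolved, and I can't give you a size. You could fall short and mistakenly blame the enzyme or the aeration.

Move the whole assembly to Thursday. Keep 1 g of lignin dry until then, and combine it with buffer, 2 g of swollen cellulose and 50 mg of enzyme in one session. Don't soak and wash the lignin to get cleaner standards, because the washed solid may give barely any product.

Experience elsewhere is mixed, so run a small replicated pilot of both schedules, each with 24 hours after enzyme addition. Load on Wednesday only if that schedule's blank-corrected peak area keeps up with the fresh one's.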